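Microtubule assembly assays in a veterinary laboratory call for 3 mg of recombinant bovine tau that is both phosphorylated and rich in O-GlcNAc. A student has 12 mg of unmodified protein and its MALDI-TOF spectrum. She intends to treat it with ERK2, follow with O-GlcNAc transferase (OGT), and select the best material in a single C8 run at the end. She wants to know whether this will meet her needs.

Question 1. Will the final run select sugar-rich protein?

It probably will not. C8 enriches the glycosylated forms of unphosphorylated tau, but a mixture of phosphoforms appears to obscure their slight difference in retention. She would gain roughly 1.4-fold in the incomplete OGT reaction and lose the means to improve on it.

Question 2. What should she do instead?

She should glycosylate for three days first, collect narrow C8 fractions, and calculate their sugar counts as mass gain/203 Da. She should save the richest, dry and desalt the others, and repeat both glycosylation and separation on those. ERK2 comes last, acting on the combined, desalted pools, because sugar barely alters how much phosphate it adds. Recovering about a third would meet her target.

Question 3. What should she verify before using the whole stock?

Her bovine construct may behave differently, so she needs a small pilot. Sugar counts should vary across the C8 peak, and the phosphate count, calculated as further mass gain/80 Da, should resemble that of an unglycosylated control.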